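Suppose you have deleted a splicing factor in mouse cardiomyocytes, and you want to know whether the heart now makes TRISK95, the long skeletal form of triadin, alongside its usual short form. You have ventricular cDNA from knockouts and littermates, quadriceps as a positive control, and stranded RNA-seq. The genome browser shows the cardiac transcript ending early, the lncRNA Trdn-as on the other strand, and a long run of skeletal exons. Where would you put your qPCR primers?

Most of you picked the far end, because those exons seem to belong only to the long form. But in heart, the Trdn-as promoter also fires in the sense direction. It makes a non-coding RNA whose first exon, missing from your annotation, splices onto those very exons. Your primers count both RNAs, so you should expect too high a baseline and too small an induction. The bias hasn't been quantified, but it could be most of the signal in your littermates.

Would sequencing the product warn you? No, the products are identical. Strand-specific cDNA? Both RNAs are sense. The quadriceps? Wherever that promoter is silent, the assay behaves beautifully.

So begin by marking the cardiac terminal exon and the Trdn-as promoter, with an H3K4me3 track if you have one. Then find where sense reads resume beside the promoter and splice into Trdn. Regard everything after that as shared.

Now, here is the thing to write down. The forward primer goes upstream of the internal promoter. Start in the last sequence common to the cardiac and skeletal forms, around exon 8, and amplify into the first skeletal-specific exons, around 9 and 10, leaving out the cardiac-specific end. Go by landmarks, because numbering varies. You could also put one primer in a host exon on each side of the promoter. Either way, insist on a splice, since Trdn-as itself reaches exon 8.

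Next, run a distal pair alongside. For each pair, take its amplification factor per cycle and raise it to the power of quadriceps Cq minus heart Cq. If the distal value is far higher, suspect the internal start and confirm it by 5′ RACE.

Finally, your upstream junction can also detect TRISK51. Before you say TRISK95, show me the right size on a western blot, a long-range PCR product or long reads.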